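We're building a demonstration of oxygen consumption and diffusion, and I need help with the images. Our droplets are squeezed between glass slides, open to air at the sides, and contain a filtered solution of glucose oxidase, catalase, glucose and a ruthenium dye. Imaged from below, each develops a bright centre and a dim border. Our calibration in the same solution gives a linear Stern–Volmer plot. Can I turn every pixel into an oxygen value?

Yes, go ahead. Central pixels become misleading when a droplet contains swimming cells that run short of oxygen and sink into a light-scattering layer, whose dimming passes for quenching. Your oxygen is consumed by dissolved enzyme in a filtered solution, so there is nothing to settle.

After background correction, calculate c/c_sat = (I₀/I − 1)/(I₀/I_air − 1) everywhere, where I is the pixel intensity and I₀ and I_air are your oxygen-free and air-saturated readings. The bright centre is low in oxygen and belongs in the map.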